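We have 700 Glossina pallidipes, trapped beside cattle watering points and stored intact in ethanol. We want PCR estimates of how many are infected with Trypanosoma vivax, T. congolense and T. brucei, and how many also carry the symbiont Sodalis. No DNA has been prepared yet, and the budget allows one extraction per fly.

PCR also detects swallowed parasites. If flies feed every f days, a fraction q of meals contains trypanosomes, and their DNA lasts w days, roughly q × w / f test positive from residue alone. Preliminary evidence puts w at up to eight days in abdomens but one in heads. Assuming q = 0.05 and f = 3 gives about 13% versus 2%.

Therefore, extract only the head with proboscis. It yields all four organisms, including T. brucei far more often than dissection suggests. Report positivity as an infection proxy that misses midgut-only infections, and check some paired abdomens.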